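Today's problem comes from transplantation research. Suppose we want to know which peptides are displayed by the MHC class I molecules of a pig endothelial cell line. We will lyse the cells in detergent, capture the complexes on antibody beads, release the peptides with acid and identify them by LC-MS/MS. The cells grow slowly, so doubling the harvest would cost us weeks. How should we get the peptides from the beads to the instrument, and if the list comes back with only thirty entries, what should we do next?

Most of you would desalt on C18 and, on seeing thirty peptides, start more flasks. But C18 carries detergents and polymers along with the peptides. They coelute, suppress peptide ionization and compete to be selected for fragmentation. An eluate that gives almost nothing can still hold hundreds of identifiable peptides, so that short list cannot tell you that you had too few cells.

What matters most is removing the contaminants. Use hydrophilic interaction chromatography on polyhydroxyethyl aspartamide, or PHEA, which holds peptides while the contaminants wash away. In heavily contaminated class I preparations from human cell lines, it gives roughly three times the identifications of C18. Assume that it will help with pig cells too, though the size of the gain will vary.

Here is the procedure. First, pack 10 µl of PHEA (12 or 20 µm, 200 Å) over glass fiber in a tip, spinning at 350g for 1 minute. Second, make the binding solvent, which is 90% acetonitrile with 20 mM ammonium formate at pH 3. Third, rinse the tip with 100 µl each of 0.5% formic acid, binding solvent, 200 mM ammonium formate and water, and then equilibrate twice with binding solvent.

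Fourth, dissolve your dried peptides in 10 µl of 200 mM ammonium formate, add 90 µl of acetonitrile and load. Fifth, wash with 100 µl of binding solvent. Finally, elute twice with 100 µl of 50% acetonitrile containing 0.2% acetic acid. Dry the eluate and redissolve it for injection. The same procedure can rescue a sample that has already been through C18.

So our pig peptides go onto PHEA before anyone expands the culture. If the list is still short, look for detergent peaks or polymer ladders overlapping the peptides, with 44 Da spacing for polyethylene glycol. Finding them means that contamination remains, and you pass the rest of the sample through a fresh PHEA tip.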